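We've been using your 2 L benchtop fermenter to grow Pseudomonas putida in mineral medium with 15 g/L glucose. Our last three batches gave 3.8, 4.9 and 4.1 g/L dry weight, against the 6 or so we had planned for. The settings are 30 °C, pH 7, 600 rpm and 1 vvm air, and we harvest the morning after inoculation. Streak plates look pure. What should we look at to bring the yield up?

My best bet is that growth is unfinished at harvest because oxygen runs short. Log dissolved oxygen overnight and hold it above 30% by cascading the stirrer to about 1,000 to 1,200 rpm, then raising the air to 2 vvm. If that fails, feed the glucose gradually.

Standardise the inoculum and harvest once optical density plateaus and oxygen rebounds. Zero glucose can mislead, because P. putida converts it to gluconate and 2-ketogluconate, so test any saved supernatants for all three.

If growth stalls with both oxygen and carbon available, check the medium. Reaching 6 g/L takes about 4 to 5 g/L ammonium sulfate unless you control pH with ammonia. Add nitrogen, magnesium or iron with trace metals to separate flasks of harvest broth, and increase whichever restarts growth.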